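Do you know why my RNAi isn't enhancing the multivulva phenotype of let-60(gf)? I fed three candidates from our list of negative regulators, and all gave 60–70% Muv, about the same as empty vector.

My best bet is that your baseline is hiding the effect. At 60–70% Muv there is little room to go up, and a worm with one ectopic protrusion scores the same as a worm with three. I'd consider these causes, in order:

1. The readout is too close to its ceiling. Count induced vulval precursor cells by DIC at mid-L4 in about 30 animals per condition (wild type has three, and the maximum is six). You can also lower the baseline. If your allele is n1046, heterozygotes are only weakly Muv, so cross in wild-type males and use a fluorescent marker to identify cross progeny.

2. The knockdown is weak, as it often is in vulval cells. Sequence the clones, use fresh HT115 cultures on plates with 1 mM IPTG and carbenicillin, and feed from the parental L4 stage, scoring the progeny. If that isn't enough, cross in rrf-3 and work at 20°C. Avoid sensitizing with lin-35 or lin-15B, since both are synMuv genes.

3. The candidates do little in the vulva on their own. Ras pathway inhibitors are often redundant or tissue specific, so three real negatives are plausible, especially if your list came from germline data.

To tell these apart in one round, repeat the feeding alongside empty vector, mpk-1 RNAi, which should suppress Muv, and gap-1 RNAi, which should enhance it. Score three plates each, blind. If mpk-1 doesn't suppress, fix the RNAi first. If it suppresses but gap-1 does nothing, suspect the ceiling and move to heterozygotes. If both work, the assay is fine, and I'd cross in deletion alleles or test candidates in pairs before dropping them.

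Keep the worms well fed and at one temperature, since starvation, diet and temperature all shift penetrance. If your current plates are still healthy, count protrusions per adult today, because you may already have enhancement that percent Muv missed.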